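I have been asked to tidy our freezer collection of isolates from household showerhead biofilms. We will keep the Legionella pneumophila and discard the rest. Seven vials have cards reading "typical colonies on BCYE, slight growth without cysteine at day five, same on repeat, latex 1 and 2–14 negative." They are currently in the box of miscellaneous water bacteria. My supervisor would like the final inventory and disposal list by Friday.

Those cards do not justify throwing the vials away. They appear to offer two separate reasons for exclusion, but scant growth without cysteine and a lack of agglutination can occur together in true L. pneumophila. The repeat plate argues against nutrient carryover without telling me the species. If I keep only textbook isolates, I may remove a real variant from the collection for good.

I will relabel all seven as presumptive L. pneumophila and revive them on BCYE. Each gets two MALDI-MS spots, and I will accept the species if either spot matches it with a score greater than 2.00. Anything the instrument cannot name goes to mip qPCR, where a positive also counts as confirmation. Confirmed vials will keep their odd reactions in the catalog. Any still untested on Friday stay in the freezer under the provisional label.

I should not assume that all seven will confirm. This behavior is known from a few groundwater isolates, and showerhead biofilms may differ, so each vial needs its own answer.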